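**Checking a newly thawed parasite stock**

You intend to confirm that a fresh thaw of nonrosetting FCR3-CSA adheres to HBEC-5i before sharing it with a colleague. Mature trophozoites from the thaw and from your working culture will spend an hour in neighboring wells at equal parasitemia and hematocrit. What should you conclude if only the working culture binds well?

Suspect the thawed stock. The short assay can conceal adhesion in rosetting lines such as IT/R29, for which an overnight ring start with gravity washing deserves a side-by-side check, as it performs differently in different labs. FCR3-CSA forms no rosettes and gets no clear boost from that protocol. Good binding next door also shows that the endothelium and assay are working.

Confirm parasite stage and health, then repeat the one-hour test. If the gap persists, treat the thaw as poorly adherent and recover another vial.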